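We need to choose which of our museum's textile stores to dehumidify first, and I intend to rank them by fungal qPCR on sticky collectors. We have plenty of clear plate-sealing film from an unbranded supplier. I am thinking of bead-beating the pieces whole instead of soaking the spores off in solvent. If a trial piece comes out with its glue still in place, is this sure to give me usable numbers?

Bead-beat the film, but spike-test it before sampling. No, success is not assured, since intact glue does not prove good recovery. Extracting dried acetone or ethanol washings can lose all signal, making a mouldy store look clean. Direct beating can roughly equal film-free extraction, but that limited evidence concerns Microseal 'B' with PowerSoil Pro. Dry about 10,000 spores onto triplicate pieces, include film-free spores and a blank, and check inhibition with added DNA. Rank the stores if recovery is within about twofold, also at realistic loads. If it stays low without inhibition, switch film.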